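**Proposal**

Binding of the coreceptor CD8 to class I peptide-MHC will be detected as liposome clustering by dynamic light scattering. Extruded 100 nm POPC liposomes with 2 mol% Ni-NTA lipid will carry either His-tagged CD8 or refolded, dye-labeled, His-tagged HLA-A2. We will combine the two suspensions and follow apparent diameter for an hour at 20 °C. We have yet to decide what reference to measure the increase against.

**Review**

The readout reports that particles stick, without revealing which stick to which. That is risky whenever particles display many copies of one protein, since an interaction negligible between single molecules can join whole surfaces. The reason is probably that aligned copies bind cooperatively.

Were HLA liposomes to cluster among themselves, a comparison with bare liposomes would assign that growth to CD8. Scattering weights large objects heavily, so even a few such clusters could suggest binding by an inactive coreceptor.

There are grounds for suspicion. On giant Ni-NTA vesicles, refolded, dye-labeled class I peptide-MHC can mediate adhesion and concentrate at contacts all alone, while CD58 and several other proteins cannot. Whether this carries over to small, highly curved liposomes is unknown, but the protein cannot be presumed inert.

The references should be HLA liposomes alone and CD8 liposomes alone, matched to the mixture in protein density, total lipid and time since coating. Add CD58 liposomes alone as a negative control, and CD2 plus CD58 liposomes as a positive one. Self-binding should appear as larger sizes for HLA alone than for CD58 alone. Repeat for at least three preparations. Credit CD8 only with growth beyond both single-protein baselines, and if the HLA baseline is large, move to differently colored giant vesicles, where HLA–CD8 contacts can be scored separately.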